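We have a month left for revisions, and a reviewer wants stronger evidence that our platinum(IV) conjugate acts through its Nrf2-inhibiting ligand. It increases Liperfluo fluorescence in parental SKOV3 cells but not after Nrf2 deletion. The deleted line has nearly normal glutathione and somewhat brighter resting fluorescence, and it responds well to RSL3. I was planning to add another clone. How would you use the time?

A Pt(IV) conjugate produces its signal only after cells take it up and reduce it, and Nrf2 deletion can disturb reduction as well as remove the target. Another clone would share that ambiguity. Normal glutathione doesn't clear you, since protein cysteines may be the reductant. Neither the brighter baseline nor RSL3 reports on activation.

In week one, compare vehicle, conjugate, cisplatin, ligand and the free combination at matched doses in both lines. Use cisplatin itself, as ligand-free Pt(IV) still requires reduction. If cisplatin works where the conjugate fails, suspect inadequate exposure to active drug.

Reserve weeks two and three for the decisive comparison. At early, middle and late times, measure total cellular platinum and calculate release as DNA-bound platinum divided by that total. A lower ratio with similar totals indicates impaired activation. Matching totals and ratios support your target claim.

Use week four to test Nrf2 overexpression, where a weakened but surviving response suggests partial dependence. The literature on cellular reductants is mixed, so your conjugate may activate normally. Let your measurements determine the reply.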